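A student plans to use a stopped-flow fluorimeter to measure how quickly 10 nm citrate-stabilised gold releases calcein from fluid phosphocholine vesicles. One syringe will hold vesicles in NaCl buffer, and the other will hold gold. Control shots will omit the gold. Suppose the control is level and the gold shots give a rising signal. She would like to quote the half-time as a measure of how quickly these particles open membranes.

Repeat the shots with sucrose replacing NaCl, keeping the vesicle batch and gold dose the same.

**1. Why is the level control insufficient?**

It tests salt without gold, and nothing tests gold without salt. These vesicles leak rapidly when such gold and NaCl are both present, and barely at all with just one. Faster mixing and detection do nothing to separate the two contributions.

**2. How should she collect and process the traces?**

She gel-filters vesicles containing 50 mM calcein and 3 mM citrate, pH 6.5, into 500 mM sucrose with 3 mM citrate. She records shots with and without gold in each medium, flushing between them. Matching both final mixtures to the measured internal osmolarity separates ionic from osmotic effects. From each gold trace she subtracts its own control, then normalises to an equally diluted sample read 30 minutes after adding 10% (v/v) Triton X-100.

**3. What should she expect and report?**

She should expect a fast rise in saline and too little release in sucrose to fit. She should quote the half-time for gold at the final NaCl concentration, with the sucrose trace beside it.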